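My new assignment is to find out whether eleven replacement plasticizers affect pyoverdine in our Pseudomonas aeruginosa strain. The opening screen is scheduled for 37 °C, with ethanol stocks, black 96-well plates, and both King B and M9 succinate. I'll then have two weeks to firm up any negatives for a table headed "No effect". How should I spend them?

My instinct is more replicates, but what would stay the same in all of them? The vessel would. Repetition shrinks random error and leaves a built-in one untouched, so I'd grow more certain without being more right. People mapping proteins on DNA by immunoprecipitation have this difficulty: some occupied sites go undetected, possibly because nearby machinery blocks access, and a second map made similarly tends to omit them again.

My second medium is that second map. Wells can be oxygen-poor even on a shaker, and if that restrains my controls, treated cultures may look just like them. Real inhibitors would end up in the table.

Aeration is only a suggested cause, and the evidence is from one strain, but plates can miss even a reduction of about four-fifths that appears in flasks. The fortnight therefore goes to retesting every negative in 50 mL Erlenmeyers holding 5 mL of succinate medium, at 180 rpm. I'll use the highest screened dose with normal growth, three independent inocula, and concurrent plates, comparing pigment per unit density with each vessel's own ethanol control. Anything I can't retest gets labelled "no effect detected in microplates".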